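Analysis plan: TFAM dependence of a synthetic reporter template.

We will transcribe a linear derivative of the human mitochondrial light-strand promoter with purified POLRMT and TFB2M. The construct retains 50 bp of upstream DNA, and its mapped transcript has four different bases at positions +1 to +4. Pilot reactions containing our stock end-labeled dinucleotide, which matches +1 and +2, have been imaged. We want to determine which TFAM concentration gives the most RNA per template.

We will keep the dinucleotide. Primer choice needs special care at the native promoter, whose transcript opens with three identical bases. There the dinucleotide slips or forms a dead end, the +2 to +4 trimer primes poorly, and the 5′-phosphorylated +1 to +3 trimer is the right reagent. Our construct has no opening repeat, so a primer displaced by one position has no matching register to settle into. Ordinary dinucleotide priming is appropriate.

1. We will confirm extension as for any new construct. The +3 nucleotide alone should lengthen the primer by one base, and all four unlabeled NTPs should produce RNA of the predicted length on a denaturing gel. Only the latter establishes productive priming.

2. Reactions will initially contain 100 nM template, 1 µM POLRMT and 1 µM TFB2M. We will select a primer concentration on the yield plateau and in excess over product.

3. TFAM will range from zero to above 1 µM, so that the series can reveal both activation and inhibition. We will not assume that the native promoter's optimum applies.

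4. A time course covering 5–15 minutes will identify a stopping time within the linear phase. We will sample earlier if accumulation has already slowed.

5. Electrophoresis will end while free primer is still on the gel. After background subtraction, run-off concentration will be calculated as total primer concentration × run-off counts ÷ total lane counts.

6. We will divide each value by template concentration and plot independent replicates against TFAM. The optimum will be reported as a range if neighboring concentrations cannot be distinguished.

All yields will be described as primed transcripts per template, because chains initiated with unlabeled NTPs are invisible in this assay.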